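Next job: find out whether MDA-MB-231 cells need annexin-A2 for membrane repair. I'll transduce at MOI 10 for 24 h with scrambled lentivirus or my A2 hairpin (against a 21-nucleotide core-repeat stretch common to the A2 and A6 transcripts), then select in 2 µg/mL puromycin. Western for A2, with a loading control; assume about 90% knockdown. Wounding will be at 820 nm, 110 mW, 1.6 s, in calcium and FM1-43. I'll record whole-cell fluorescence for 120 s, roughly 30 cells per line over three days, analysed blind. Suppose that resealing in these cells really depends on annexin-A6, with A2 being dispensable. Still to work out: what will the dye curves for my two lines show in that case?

The obvious expectation is that the curves will overlap. If A2 is dispensable, both lines should admit a little FM1-43, reseal within roughly a minute, and settle at a low plateau.

That requires the hairpin to spare whatever does the repair. Could it silence something else? Here the risk is concrete, because its 21-nucleotide target is also in the A6 transcript. A6 is therefore a fully matched target, and a hairpin that removes 90% of A2 will very probably deplete A6 substantially too. The scrambled line controls for virus and puromycin but keeps its A6. My A2 Western would look convincing without revealing the second knockdown, and blinding and repeat days would only make the misleading difference more credible.

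I need to redesign with two independent hairpins against sequences unique to A2, and blot for both annexins. An A6-specific hairpin would give the direct comparison. Under this supposition, A2-specific lines would reseal normally, and the original line would be rescued by hairpin-resistant A6 but not by hairpin-resistant A2.

With the present hairpin, I expect the curves to separate. Scrambled cells will plateau early, while knockdown cells will keep taking up dye and be brighter at 120 s, by an amount depending on how much A6 remains. It will look as though repair needs A2, when the defect comes from losing A6.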